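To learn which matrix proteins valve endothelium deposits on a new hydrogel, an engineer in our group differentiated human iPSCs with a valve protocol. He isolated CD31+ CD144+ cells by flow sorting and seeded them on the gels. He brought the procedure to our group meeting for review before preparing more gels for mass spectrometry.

CD31+ CD144+ cells from valve protocols are a mixture of endocardial cells, enriched for LEPR, and vascular cells, marked by CLDN5. His gels will therefore hold protein from both. He should seed new ones with live-sorted CD144+ LEPR+ CLDN5− cells, using surface-binding antibodies checked on unfixed cells, and grow the CLDN5+ fraction separately for comparison. Choosing the familiar NPR3 instead would retain chamber endocardium and throw away valve cells. The recommended gate keeps both kinds and is only lightly tested, so he should check subtype markers by qPCR before scaling up.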